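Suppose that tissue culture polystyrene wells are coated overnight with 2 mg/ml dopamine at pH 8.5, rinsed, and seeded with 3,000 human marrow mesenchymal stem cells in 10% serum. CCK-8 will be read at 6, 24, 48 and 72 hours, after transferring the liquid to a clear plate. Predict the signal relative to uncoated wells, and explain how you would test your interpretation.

Model answer: The dark film cannot block the reader's light, because the liquid is measured in another plate.

What matters more is that an adhesive layer is being added to a surface on which cells already thrive. Sticking and dividing are separate responses, and a surface can favour one while hindering the other. Where attachment was good already, the head start is small, and slower division can soon erase it.

Here the plastic needs no help, and the overnight coating is substantial. I would predict a signal above the control at 6 hours, falling below it over 24–72 hours. Calling this cytotoxicity would go beyond the evidence.

Contact with polydopamine alone can slow proliferation, for unknown reasons, leaving fewer cells that are each as active as before. Laboratories disagree about this, so the prediction needs testing. I would divide each blank-corrected reading by its time-matched control to locate the crossover, then estimate cell number from DNA in parallel wells. A lower total with unchanged signal per cell would indicate fewer cells, and reduced EdU incorporation would confirm slower division.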